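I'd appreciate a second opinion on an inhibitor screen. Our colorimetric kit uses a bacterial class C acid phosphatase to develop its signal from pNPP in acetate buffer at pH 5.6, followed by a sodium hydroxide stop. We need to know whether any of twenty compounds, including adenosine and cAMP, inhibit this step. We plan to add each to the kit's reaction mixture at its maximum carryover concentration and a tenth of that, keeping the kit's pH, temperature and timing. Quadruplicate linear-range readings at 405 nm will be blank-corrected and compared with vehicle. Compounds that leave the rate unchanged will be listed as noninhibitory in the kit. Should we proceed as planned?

The claim being tested is narrow: whether these compounds slow color development under the kit's own conditions. The screen reproduces those conditions, so the remaining issue is whether something between substrate and absorbance could hide inhibition.

The enzyme first releases nitrophenol from pNPP and becomes phosphorylated. That phosphate normally passes to water, but some bacterial acid phosphatases can transfer it to a nucleoside such as adenosine. This would complicate an assay of free phosphate. Here, however, either route releases one nitrophenol per pNPP consumed, and any resulting change in turnover is a real effect on the kit's signal. Similarly, if cAMP or another compound occupies the active site or is processed by it, any meaningful competition will appear as slower color formation.

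Abundant pNPP could mask a weak competitive inhibitor, but it would mask that inhibitor equally in routine use. The same holds for a slow inhibitor that has too little time to act. Both would limit a general statement about the enzyme without undermining a statement about this kit.

Next, sodium hydroxide stops the reaction and converts the product to yellow nitrophenolate. Carryover amounts are unlikely to neutralize the stop solution, and adenosine and cAMP do not absorb appreciably at 405 nm. Color from other compounds and spontaneous pNPP hydrolysis are handled by the blank correction, provided the blanks contain the corresponding compound. Reading in the linear range keeps substrate exhaustion from concealing rate differences.

None of these possibilities is likely to produce a misleading negative. Proceed as planned, and list compounds that leave the rate unchanged as noninhibitory in the kit at the concentrations tested.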